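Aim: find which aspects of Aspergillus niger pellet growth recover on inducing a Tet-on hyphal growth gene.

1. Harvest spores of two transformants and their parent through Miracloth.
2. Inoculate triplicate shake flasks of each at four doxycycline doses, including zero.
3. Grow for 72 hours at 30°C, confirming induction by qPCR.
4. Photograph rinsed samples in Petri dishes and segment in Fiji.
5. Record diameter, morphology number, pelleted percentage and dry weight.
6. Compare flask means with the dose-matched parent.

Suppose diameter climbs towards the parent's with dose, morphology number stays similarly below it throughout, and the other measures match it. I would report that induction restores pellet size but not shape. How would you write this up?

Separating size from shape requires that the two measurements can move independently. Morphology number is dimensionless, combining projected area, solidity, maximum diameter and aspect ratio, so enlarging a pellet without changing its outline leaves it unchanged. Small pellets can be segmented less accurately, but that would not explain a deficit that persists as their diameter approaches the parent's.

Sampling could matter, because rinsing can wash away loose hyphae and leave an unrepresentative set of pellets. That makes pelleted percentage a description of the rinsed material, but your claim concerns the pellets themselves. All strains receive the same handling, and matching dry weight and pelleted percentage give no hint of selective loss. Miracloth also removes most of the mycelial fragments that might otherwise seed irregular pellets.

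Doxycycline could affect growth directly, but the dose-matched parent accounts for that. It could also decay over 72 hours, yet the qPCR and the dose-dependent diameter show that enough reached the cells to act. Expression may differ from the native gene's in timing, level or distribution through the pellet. Before using that to explain a failure of shape recovery, though, I should ask whether one has been shown. An unchanged outline gives an unchanged score, but can different outlines give the same score too? They can, because morphology number rises with solidity and falls with elongation. An elliptical pellet with aspect ratio 1.50 and solidity 0.90 scores about 0.46, and so does a rounder, more ragged one with values of 1.35 and 0.81.

That trade is a real possibility when the induced gene controls hyphal growth. Uniformly stunted hyphae could give a smooth edge at zero doxycycline. With induction, the pellet could become larger and rounder while patches of normal hyphae roughen its outline. The score would stay low throughout a partial rescue, and neither dry weight nor pelleted percentage would reveal it.

I would therefore reanalyse the photographs before making any claim about shape. Extract aspect ratio and solidity in Fiji and compare each with the dose-matched parent in both transformants, keeping flasks as replicates. Where they disagree, examine the edges closely before counting lower solidity as deterioration, and then report elongation and surface texture separately. Until then, the supported statement is that induction moves diameter towards the parent's while the composite morphology number stays low, which leaves shape recovery unresolved.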